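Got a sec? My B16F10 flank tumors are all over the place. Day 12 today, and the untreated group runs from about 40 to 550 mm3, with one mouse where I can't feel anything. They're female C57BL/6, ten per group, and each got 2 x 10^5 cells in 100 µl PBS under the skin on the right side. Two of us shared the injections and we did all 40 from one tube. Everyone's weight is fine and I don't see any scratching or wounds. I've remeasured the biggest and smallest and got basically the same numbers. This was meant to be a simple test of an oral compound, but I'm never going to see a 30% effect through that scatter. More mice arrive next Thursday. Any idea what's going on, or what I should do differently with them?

My best bet is that the mice got different doses of live cells. B16F10 settles and clumps within minutes, and 40 injections is a long time for one tube to sit in PBS. Next likeliest is injection depth, especially with two people. Cells placed in the skin or muscle grow differently, and a leak could explain your empty mouse, though that tumor may still appear.

To tell these apart, plot today's volumes by injection order and by injector, within each group if dosing has started. A trend with order suggests settling or dying cells, while a gap between the two of you suggests technique. Tumors that are fixed to the body wall probably went too deep.

For Thursday, keep low passage, mycoplasma negative cells below 80% confluence at every passage. Harvest, wash twice, strain at 40 µm and confirm viability of at least 95%. The pellet should be gray to white. If it has turned black, thaw a new vial, since crowded, darkened cells can take poorly despite good viability. Keep your dose, but split the suspension into one tube per cage on ice. Mix before every draw, load only one or two doses at a time, and finish within about 45 minutes, using two harvests if needed. Recount the leftovers to see whether the cells held up.

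Ideally, have one person inject shaved mice under isoflurane with a 27G needle. Advance about a centimeter under tented skin, check for a bleb, and wait five seconds before withdrawing. Note any leaks. If a small pilot still scatters, try 1:1 Matrigel, kept cold, to hold the cells in place.

B16F10 is variable even when done well, so implant about 30% extra and randomize by volume at 50 to 100 mm3, usually around days 7 to 9, excluding outliers by preset rules before dosing. Ten per group is also probably too few. With a 30% coefficient of variation, you need about 17 per group for 80% power to detect a 30% reduction, so consider fewer arms. Analyze whole growth curves on log volumes, and check your biggest mice daily now, since those tumors can double in two or three days.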